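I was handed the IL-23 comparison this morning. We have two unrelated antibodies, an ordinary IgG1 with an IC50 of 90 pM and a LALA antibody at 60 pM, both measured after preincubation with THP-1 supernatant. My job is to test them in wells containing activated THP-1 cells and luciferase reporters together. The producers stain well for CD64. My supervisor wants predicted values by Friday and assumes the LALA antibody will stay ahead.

My first thought is to leave LALA at 60 pM and give the IgG1 a bonus for binding CD64. But that treats the assays as equally demanding. Both antibodies lose their head start when cytokine keeps emerging beside the reporters. Anchoring on the producers seems only to recover that loss.

So I'll predict about 90 pM for the IgG1 and about 600 pM for LALA, allowing 300-1,200 pM. The ranking should reverse.

I need a top dose 100 times my upper estimate, which means twelve threefold dilutions from 120 nM. I'll add antibody with the stimulus, read at the antibody-free signal peak, and fit four-parameter curves with both plateaus. After averaging log IC50s, I'll show each against its own baseline, since a ratio alone hides which antibody moved.

These estimates rest on thin evidence, and my antibodies differ outside the Fc too. Before crediting CD64, I want reciprocal Fc swaps, cytokine transcript measurements, and a test of whether CD64 blockade weakens the IgG1.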